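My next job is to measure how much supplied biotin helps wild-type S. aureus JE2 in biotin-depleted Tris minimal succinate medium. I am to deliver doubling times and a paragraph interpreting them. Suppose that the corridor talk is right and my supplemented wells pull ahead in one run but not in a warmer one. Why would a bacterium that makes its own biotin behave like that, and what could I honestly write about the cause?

The behaviour itself is easy to state. For JE2 in this medium, 4 nM biotin takes about a third off the doubling time at 30°C and makes no detectable difference at 37°C. It also helps at 45°C, though less, so I can't blame cooling alone.

The cause is unsettled. Fatty acid synthesis needs biotin, and adapting the membrane to a new temperature may raise demand. Equally, cells might make or retain the vitamin less well away from their optimum. A ΔbioA mutant held to 100 pM biotin has much more fluid membranes than the wild type at 37°C and grows especially poorly at 30°C, but that falls short of proving the membrane idea. My growth curves won't separate these explanations either.

Labs also get differing results, so I need to see the effect in our own stock and medium. I'll divide one washed, dilute inoculum between 0 and 4 nM biotin, with triplicates at both temperatures. I'll make 30°C the main assay, report both sets of doubling times and describe membrane adaptation as one possible explanation.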